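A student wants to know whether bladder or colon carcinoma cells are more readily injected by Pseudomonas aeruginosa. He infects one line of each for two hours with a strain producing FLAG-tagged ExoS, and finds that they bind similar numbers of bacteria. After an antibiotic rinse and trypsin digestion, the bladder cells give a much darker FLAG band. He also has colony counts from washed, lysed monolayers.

1. Why might the darker band not mean more injection? The bladder line could internalize severalfold more bacteria despite equal binding, sheltering their effector from trypsin.
2. Would dividing by his colony counts help? It would not, because they lump attached and internalized bacteria together.
3. What should he measure? On matched slides, he should label bacteria before and after permeabilization with different colors, then count external (both colors) and internal (second color only) bacteria per cell. If the fold difference in FLAG follows that in internal bacteria, uptake could explain the band.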